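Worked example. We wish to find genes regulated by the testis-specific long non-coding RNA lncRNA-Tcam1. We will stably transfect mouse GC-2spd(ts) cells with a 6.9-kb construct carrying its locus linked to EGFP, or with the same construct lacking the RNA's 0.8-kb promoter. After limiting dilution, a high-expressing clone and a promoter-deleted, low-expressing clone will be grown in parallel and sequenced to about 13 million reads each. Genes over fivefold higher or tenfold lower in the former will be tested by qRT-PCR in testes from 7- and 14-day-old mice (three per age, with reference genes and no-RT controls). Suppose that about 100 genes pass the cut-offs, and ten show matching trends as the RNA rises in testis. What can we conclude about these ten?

Let's start with what differs between our two cultures. One makes much more of the RNA, but each also descends from a single cell of an immortalised, heterogeneous line, with its own integration site, copy number, chromosome complement and epigenetic state. Could that alone give us 100 genes? We would need only about one percent of expressed genes to differ sharply, which is quite plausible between clones, especially for weakly expressed genes or those switched together, such as interferon targets. Stringent cut-offs and deeper sequencing won't help, because these differences are real and heritable. With one clone per construct, we cannot separate them from effects of the RNA.

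Does the testis comparison rescue us? Between days 7 and 14, meiosis begins, spermatocytes accumulate and somatic cells make up a shrinking share of the tissue. Thousands of transcripts rise or fall, whatever our RNA does. If, roughly, a fifth of arbitrary genes moved in the required direction, we would get twenty matches from 100. Ten is therefore no evident enrichment. Our reference genes and no-RT controls support the measurements, but say nothing about their cause.

So we can conclude only that these ten differ between two clones and change in a matching direction during testis development. They remain weak candidates, and many could well be clonal differences that coincide with maturation. To show regulation, we should induce the RNA within one cell population, with an inducer-treated empty-vector control, or knock it down in the high-expressing clone using two independent antisense oligonucleotides. Several independent clones or pools per construct would also help. Genes that follow the RNA in those tests can be called responsive in GC-2spd(ts) cells, while a claim about the testis would need the RNA perturbed there.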